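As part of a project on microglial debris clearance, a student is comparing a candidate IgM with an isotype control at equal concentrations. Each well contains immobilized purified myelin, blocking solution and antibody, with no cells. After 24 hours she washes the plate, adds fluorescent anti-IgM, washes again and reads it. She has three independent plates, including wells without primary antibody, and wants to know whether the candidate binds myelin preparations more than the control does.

Start with the sources of light. Let B be background from the plate, myelin and detection reagent, N the signal from nonspecific IgM sticking, and S the candidate's additional binding. Assuming that both IgMs stick and are detected comparably within the linear range, the readings are:

Blank = B.

Control = B + N.

Candidate = B + N + S.

Subtracting control from candidate therefore isolates S.

In an uptake assay, there would be another term. Living microglia ingest myelin without added antibody, and control IgM can reduce that basal activity. A candidate could then exceed the control merely by leaving the cells alone, so stimulation would have to be judged against vehicle.

These wells contain no cells. There is no basal uptake to suppress, and the usual isotype comparison answers her question.

She should average replicate wells, calculate candidate minus control on each plate, and find the mean and standard deviation (SD) of the three differences. The 95% confidence interval is mean ± 4.30 × SD/√3. An interval above zero supports greater binding by the candidate.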